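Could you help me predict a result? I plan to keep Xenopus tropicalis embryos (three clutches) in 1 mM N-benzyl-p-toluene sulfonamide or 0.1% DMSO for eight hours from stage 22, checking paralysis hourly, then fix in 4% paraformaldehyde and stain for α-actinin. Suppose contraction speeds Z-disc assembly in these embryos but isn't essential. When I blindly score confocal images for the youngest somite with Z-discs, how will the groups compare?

The obvious expectation is that Z-discs will lag in the paralysed embryos. Somites mature from head to tail, so slower assembly leaves more young somites without striated α-actinin.

Could BTS affect assembly by some route other than paralysis? To erase or reverse the lag, it would have to speed assembly enough to offset the lost contraction, and there is little reason to expect that of a fast skeletal myosin inhibitor. A side effect that slowed assembly would push the same way as paralysis, affecting the size of the gap while leaving its direction intact. General developmental delay would show up as fewer total somites in the embryos you are already scoring, and your hourly checks will confirm that contraction stayed blocked.

So, on your assumption, the expectation holds. The youngest somite with Z-discs will lie further forward in BTS embryos than in their DMSO siblings, with more unstriated somites behind it. Older somites will still have Z-discs in both groups, because assembly continues without contraction, only more slowly.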